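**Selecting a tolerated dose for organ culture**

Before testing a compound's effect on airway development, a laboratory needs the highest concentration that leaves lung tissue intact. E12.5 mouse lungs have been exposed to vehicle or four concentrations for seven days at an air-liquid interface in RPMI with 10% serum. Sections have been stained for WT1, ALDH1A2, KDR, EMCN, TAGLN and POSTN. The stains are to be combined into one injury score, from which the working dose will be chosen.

The choice of dose depends chiefly on which stains enter the score. WT1, ALDH1A2 and KDR can depart from their embryonic patterns through culture alone. Awarding injury points for an incomplete mesothelial border, on either face of the explant, can make every dose look harmful or obscure real toxicity behind a high baseline.

First examine independent vehicle explants, with uncultured E14.5 lung stained in the same run as a technical control. Admit only markers that consistently label the correct structures in the vehicle group. EMCN, TAGLN and POSTN are the likeliest to qualify, although the supporting evidence is slight and needs this local confirmation.

Unless WT1 or ALDH1A2 qualifies, list the mesothelium as not assessable and exclude it from both the score and its possible maximum. Next, score coded vehicle sections and revise any item that flags them as injured.

Only then select the highest concentration at which the retained readouts, there and at lower doses, remain within the vehicle range. State that this establishes tolerance only for the compartments assessed.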